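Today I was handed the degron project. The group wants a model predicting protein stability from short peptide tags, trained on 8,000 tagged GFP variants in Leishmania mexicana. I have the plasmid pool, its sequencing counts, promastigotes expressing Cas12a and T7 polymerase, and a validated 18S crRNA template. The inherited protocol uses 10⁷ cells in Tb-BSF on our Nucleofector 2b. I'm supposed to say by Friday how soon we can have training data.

My model will need many independent integrants per tag, or it will learn the quirks of individual clones. At 500 each, I need four million. The inherited protocol gives perhaps 6,000 per pulse, which means nearly 700 pulses.

Can Cas12a close the gap? No, that estimate already includes cutting. Longer homology arms are unlikely to help either. The remaining gains are the Lonza Basic Parasite Nucleofector kit, worth roughly 20-fold, and a tenfold larger load. My cuvette count becomes 8,000 × 500 ÷ (10⁸ × 0.01) = 4, so I'll order eight.

Each kit cuvette gets 10⁸ washed cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and crRNA template, heat-sterilized in 20 µL of water. I'll pulse once with X-001, recover in 40 mL, and add donor selection at six hours, keeping Cas12a selection on.

That 1% has little independent confirmation, so my schedule starts with one pilot cuvette, diluted into selective wells before growth. I'll recalculate using −ln(fraction empty) ÷ input cells per well, and promise training data only once pool sequencing confirms representation.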